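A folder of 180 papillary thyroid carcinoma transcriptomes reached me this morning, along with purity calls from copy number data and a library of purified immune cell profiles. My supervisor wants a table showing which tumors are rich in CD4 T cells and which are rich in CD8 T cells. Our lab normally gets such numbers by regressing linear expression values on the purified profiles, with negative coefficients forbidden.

CD4 and CD8 profiles share most of their expression, and on a linear scale the split between them can hang on a handful of huge values. Squared error counts one tenfold miss as heavily as a hundred ordinary ones. If a signature gene soars in some tumors, the regression will inflate whichever subset accommodates it and shrink the other.

My setup is straightforward. I select immune genes whose correlation with purity is -0.2 or lower at P ≤ 0.05, then correct batch effects across tumors and purified cells together. I take medians over at least ten samples per type, and where types correlate at 0.9 or more, I keep one. I discard every reference's top 1% of signature genes. For each tumor Y, I find the nonnegative f minimizing ‖Y − Xf‖², with X as the reference matrix.

It would be tempting to send the table then. But I have only trimmed what is high in purified cells, and a gene can be modest there and enormous in a carcinoma.

So I correlate the CD4 and CD8 columns. If Pearson r is above -0.3, no pruning is called for. Otherwise, I ask which remaining signature gene is highest in each tumor, pool the answers, and remove that pool from the entire cohort and from X. Many tumors may nominate the same gene. I refit, recalculate r, and go around again until it exceeds -0.3. Those estimates go in the table. A single T cell column is my fallback if r will not recover or I use up the distinguishing markers.

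I'll attach the removed genes, which should be few, and the starting and ending correlations. The ending value is selected by a heuristic, and better accuracy is not established, so I'll request subset staining, which could also reveal a real inverse relationship. Methylation would check only total infiltration. Finally, I'll note that each column compares tumors within this cancer, and dividing the columns gives no cell ratio.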